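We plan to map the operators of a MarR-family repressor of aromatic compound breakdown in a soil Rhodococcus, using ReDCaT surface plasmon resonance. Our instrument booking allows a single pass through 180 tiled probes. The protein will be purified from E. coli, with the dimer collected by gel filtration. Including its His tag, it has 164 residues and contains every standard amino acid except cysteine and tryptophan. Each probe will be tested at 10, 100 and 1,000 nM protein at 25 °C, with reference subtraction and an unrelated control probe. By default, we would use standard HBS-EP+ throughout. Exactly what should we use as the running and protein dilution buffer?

With only one pass, I most need to avoid a buffer that leaves the repressor unable to bind, since 180 blank traces would tell me nothing. HBS-EP+ suits proteins that bind DNA near neutral pH and physiological salt without needing a metal, a reductant or a cofactor, so I should consider each for this protein.

Some MarR proteins sense oxidation through cysteines and lose DNA binding without a reductant. This one has no cysteine, even in the tag, so DTT or TCEP would have no thiols to protect. The missing tryptophan lowers absorbance at 280 nm, but tyrosine is present, and a hundredfold concentration series tolerates modest quantification error.

EDTA would matter for a metal-dependent regulator, and the family does include zinc sensors. Those control metal homeostasis, however. MarR repressors of aromatic breakdown typically bind DNA without a ligand and let go when the aromatic compound or its CoA ester binds. I have no reason to add metal, and adding the likely effector would probably weaken the signal. EDTA also poses no problem for capture, because ReDCaT holds the probes by hybridisation to a biotinylated linker on streptavidin, and the His tag plays no part.

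At 150 mM NaCl, the duplexes should be stable at 25 °C and specific operator binding should be readily detectable. Lowering the salt would encourage nonspecific binding. Some of that may appear at 1,000 nM anyway, but the lower concentrations and unrelated probe will help distinguish it, while the surfactant and reference subtraction address surface sticking and bulk shifts. Collecting the dimer also removes most aggregates.

None of these risks justifies changing the buffer. I will use standard HBS-EP+ for both running and protein dilution: 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% surfactant P20, with no additions.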